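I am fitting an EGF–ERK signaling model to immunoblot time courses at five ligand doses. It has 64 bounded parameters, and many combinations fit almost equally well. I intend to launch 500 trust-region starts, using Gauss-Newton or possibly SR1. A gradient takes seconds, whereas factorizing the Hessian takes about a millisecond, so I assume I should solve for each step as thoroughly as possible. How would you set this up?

I would restrict each subproblem to two dimensions, even if factorization were free. Your Hessians are approximations, and the full exact step appears more vulnerable to their mistakes. With Gauss-Newton, that can mean crawling along at an unchanged radius. With SR1, it can mean pursuing negative curvature that leads nowhere useful. Either way, expect exact solving usually to buy fewer successes per gradient evaluation.

At each iteration, you have a gradient g, an approximate Hessian B and a radius Δ.

1. Scale the problem using D = diag(√v), where v lists the distances to the finite bounds lying along −g. This gives ĝ = Dg and H = DBD + diag(|g|).
2. Use SVD least squares to find the Newton direction, −H⁺ĝ. If H has negative eigenvalues beyond roundoff, use the eigenvector belonging to the lowest.
3. Make an orthonormal basis Q from this direction and ĝ, discarding one if they are parallel.
4. Find the exact minimizer of ĝᵀQq + ½qᵀQᵀHQq for ‖q‖ ≤ Δ. Your step is DQq.
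5. When that leaves the bounds, pick whichever predicts the greatest decrease among truncation, a constrained gradient step and reflection, repeated as needed. Never accept a predicted rise.

Keep the bounds biologically reasonable. I would also begin with Gauss-Newton, since SR1 alone often finishes sooner but finds the best fit less often. Update BFGS alongside it and switch for good once the radius has stayed unchanged for 50 iterations running. That often helps, though the threshold may not suit your model.

Other groups' experience with these solvers is mixed, so pilot both from identical starts. Count fits within two negative log-likelihood units of the pooled optimum, divide by all gradient evaluations spent, and inspect both figures. Track indefinite H and unchanged radii (actual-to-predicted decrease of 0.25 to 0.75). Give the exact solver your 500 starts if it wins convincingly.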